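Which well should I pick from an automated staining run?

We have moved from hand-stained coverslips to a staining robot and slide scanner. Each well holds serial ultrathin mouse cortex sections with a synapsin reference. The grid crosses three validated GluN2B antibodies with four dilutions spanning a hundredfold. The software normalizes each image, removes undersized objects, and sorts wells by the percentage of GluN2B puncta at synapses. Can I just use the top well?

Use that percentage to choose among the antibodies. Then, within the winner's wells, divide detected synapses by imaged volume and choose a dilution that keeps this density near its maximum, unless the percentage improves greatly elsewhere.

With processing like yours, dilution tends to thin out synaptic and nonsynaptic puncta alike. Your weakest stain could top the list by chance while finding half as many synapses, or even an eighth as many. Support for this behavior is still limited, so plot both measures across your grid before committing.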